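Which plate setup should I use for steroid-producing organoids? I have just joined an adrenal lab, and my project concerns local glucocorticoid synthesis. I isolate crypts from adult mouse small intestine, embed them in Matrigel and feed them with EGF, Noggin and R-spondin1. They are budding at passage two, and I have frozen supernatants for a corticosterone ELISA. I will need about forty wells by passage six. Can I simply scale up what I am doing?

Embedding in Matrigel is the standard approach, and its weakness is that it holds cells apart when they may need to aggregate. That is the likely reason it suits primary adult human adrenocortical cells poorly. They have limited ability to proliferate and make organoids by self-assembly. In domes they tend to grow adherently, and most disappear at the split. Anyone in your lab growing those should default to matrix-free suspension on low-adhesion plates and harvest by passage three.

You, however, are starting from intestinal crypts. These contain Lgr5-positive stem cells that generate organoids by dividing, and the matrix supports them as they do so. Measuring a steroid does not change how they grow, so yes, scale up in domes.

Carry on feeding every two to three days. About once a week, release the organoids in cold medium, break them into fragments by pipetting and re-embed them at roughly 1:3 or 1:4. Check that the fragments close up and bud again. Healthy intestinal cultures keep expanding well beyond passage six, so forty wells is realistic.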